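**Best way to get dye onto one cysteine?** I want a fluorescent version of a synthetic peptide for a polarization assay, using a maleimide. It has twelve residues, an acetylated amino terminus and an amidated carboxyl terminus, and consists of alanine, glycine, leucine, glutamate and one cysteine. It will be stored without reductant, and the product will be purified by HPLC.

**Best answer.** A reagent expected to hit a single group invites the question of what else it could hit, since side products can masquerade as the one you ordered. That requires another susceptible group. Cytochrome b5 has plenty: its engineered cysteine can hide in a TCEP-resistant dimer needing about 10 mM DTT, while prolonged labeling puts dye on lysines and still yields a responsive probe.

Your peptide has no lysine, and its amino terminus is capped, so there is no amine to label. Any leftover dimer would only cost yield.

Follow the ordinary recipe. Reduce with one or two equivalents of TCEP near pH 7, add fivefold maleimide for two hours at room temperature, and collect the labeled peptide by HPLC as planned.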